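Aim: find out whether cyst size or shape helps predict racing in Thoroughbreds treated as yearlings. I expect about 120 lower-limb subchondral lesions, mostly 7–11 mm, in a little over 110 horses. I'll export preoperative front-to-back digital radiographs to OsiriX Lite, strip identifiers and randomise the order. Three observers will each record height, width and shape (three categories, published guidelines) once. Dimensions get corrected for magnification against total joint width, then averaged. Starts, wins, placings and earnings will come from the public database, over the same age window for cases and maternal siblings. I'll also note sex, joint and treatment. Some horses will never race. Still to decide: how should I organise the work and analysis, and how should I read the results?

I first wonder whether reader differences could swamp such a narrow size range. If individual error is roughly 1 mm, averaging three readings reduces it to about 0.6 mm. Against a true standard deviation of perhaps 1.5 mm, that weakens a slope by only about 13%. A consistently generous reader shifts every lesion alike, and masked readings should not track racing outcomes. Shape is less secure, but the three ratings will show how much.

Next I ask what cancels against joint width. Magnification does, since lesion and joint lie at nearly the same distance from the detector. Anatomy doesn't, so the same cyst is relatively larger in a narrower joint. I would use joint-specific reference widths, or report percentages of width, and adjust for joint.

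Siblings share a dam and age window, but they differ in both having a known lesion and being treated. That comparison describes the prognosis of treated horses, while the value of size and shape must come from comparisons among cases.

I would go ahead, agreeing edge rules on practice images first, then reporting intraclass correlations for dimensions and kappa for shape. I'd use majority shape, adjudicate three-way splits and analyse one record per horse, taking its largest lesion. The primary outcome would be starting at least once, modelled logistically on continuous size and shape, with sex, joint and treatment added as the number of non-starters permits. Unraced horses stay in as zeros, with starts analysed as overdispersed counts, and earnings, wins and placings per start examined secondarily among runners. Sibling comparisons should be grouped by dam. I'd call size or shape useful only if it improves cross-validated prediction. A null result with tight intervals would mean little predictive value among treated lesions of mostly 7–11 mm, without extending to larger or untreated cysts.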